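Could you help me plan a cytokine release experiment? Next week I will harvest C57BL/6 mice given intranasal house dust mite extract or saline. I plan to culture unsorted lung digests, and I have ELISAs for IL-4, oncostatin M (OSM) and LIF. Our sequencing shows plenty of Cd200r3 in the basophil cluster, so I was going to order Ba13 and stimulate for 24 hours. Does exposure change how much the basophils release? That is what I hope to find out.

Order MAR-1, which targets FcεRIα, as your main stimulus. Despite that transcript, Ba13 at 1 µg/mL may give no detectable induction in digested lung, making responsive cells look inert.

1. Seed a million cells per well in 96-well plates, using 200 µL of serum-containing DMEM. Even the saline group should respond unprimed.
2. Give each group its own MAR-1 wells at 1 µg/mL, matched isotype wells and unstimulated wells.
3. Harvest for ELISA after 3 hours. IL-4 and OSM stay elevated at 24 hours, but LIF does not, and spontaneous release is higher.
4. Confirm activation by IL-4 exceeding isotype, then compare each group with its own baseline. Dust mite can raise both resting and stimulated OSM without adding basophils.
5. Count basophils and mast cells by flow cytometry. Deplete or purify basophils before claiming they are the source, because MAR-1 can also engage Fcγ receptors.

This advice rests on limited evidence, and findings elsewhere are mixed. Try both clones on spare lung before you commit the cohort.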